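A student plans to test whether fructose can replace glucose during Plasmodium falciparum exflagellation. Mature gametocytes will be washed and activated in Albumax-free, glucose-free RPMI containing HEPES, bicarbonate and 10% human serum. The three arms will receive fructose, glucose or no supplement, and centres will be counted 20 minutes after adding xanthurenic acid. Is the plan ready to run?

The baseline here is defined by what the experimenter withholds. When the surroundings offer the same thing, that baseline reads high and supplements look unimportant. Frog larvae given no food can still fill their guts, possibly with debris from the water, so they cannot be assumed to be fasting.

These gametocytes would get about 500 µM glucose from serum. Even the unsupplemented arm would exflagellate fully, leaving fructose nothing to restore.

The plan needs less serum, but some must stay. Without any, even glucose-fed controls become erratic, apparently for want of another serum component. Wash three times and activate in medium with 0.1% serum, which supplies about 5 µM glucose against a half-maximal requirement near 100 µM. Interpret the fructose arm only when the unsupplemented arm gives no centres and the glucose arm matches a reference with glucose and 10% serum.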